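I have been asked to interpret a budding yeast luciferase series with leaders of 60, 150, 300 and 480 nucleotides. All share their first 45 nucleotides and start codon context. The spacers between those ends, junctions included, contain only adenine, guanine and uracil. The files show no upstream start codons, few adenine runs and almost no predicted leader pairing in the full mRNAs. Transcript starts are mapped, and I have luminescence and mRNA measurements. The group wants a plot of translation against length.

Can I read this curve at face value? I would hesitate if the longer leaders also carried more repressive sequence. That happens when a program avoids base pairs by favoring cytosine, creating short cytosine-rich motifs that inhibit yeast initiation. Each extension brings more copies, and length gets blamed for their effect. Shortening from the cap end adds another ambiguity, because it may change ribosome recruitment.

These spacers and their junctions contain no cytosine, however. Any such motif would have to lie in the shared ends, so its count is the same in all four constructs. The sequence beside the cap is also constant, and the files already address pairing, upstream starts and adenine runs. I have no reason to request a redesign.

I will do the ordinary analysis. For each culture, I will divide background-corrected luminescence by reporter mRNA, express that ratio relative to the mean for the 60-nucleotide leader, and plot it against length with the replicate spread. I can report the trend as the length dependence of this series under our growth conditions.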